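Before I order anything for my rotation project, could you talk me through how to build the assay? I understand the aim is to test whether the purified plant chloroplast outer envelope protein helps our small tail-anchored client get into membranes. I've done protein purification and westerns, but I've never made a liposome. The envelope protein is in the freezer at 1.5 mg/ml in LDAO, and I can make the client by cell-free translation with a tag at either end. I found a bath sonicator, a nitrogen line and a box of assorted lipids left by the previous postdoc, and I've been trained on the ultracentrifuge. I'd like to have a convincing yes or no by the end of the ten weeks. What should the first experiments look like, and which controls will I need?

I'd compare insertion into proteoliposomes and empty liposomes by protease protection of the client's C-terminal tag. Tail anchors often insert unaided, so measure rates and establish that background first.

Spend two weeks on empty liposomes. Old unsaturated lipids oxidise, so order fresh DOPC and rhodamine PE, plus Bio-Beads SM-2, proteinase K and PMSF, and borrow an extruder. Dry 5 mg lipid with 0.2% rhodamine PE under nitrogen, then under vacuum for two hours. Hydrate in 1 ml of 25 mM HEPES pH 7.5, 100 mM potassium acetate, freeze and thaw five times, and extrude at 100 nm. Bath sonication works, but less reproducibly. Later, try an envelope-like mix of PC with galactolipids and PG.

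In weeks three and four, solubilise the liposomes with LDAO until just clear, add protein at about 1:50 protein to lipid by weight, and remove detergent with three changes of Bio-Beads, one overnight. Make the empty control identically with the protein's buffer, since residual detergent can promote insertion. Float both from 30% sucrose through 25% into buffer, at about 200,000 g for two hours, and check incorporation on a gel. If the protein aggregates, try DDM or slower removal.

Next, translate the client with a different small tag at each end, ideally in a purified system without membranes. Stop with puromycin, spin out aggregates, and add liposomes matched by rhodamine fluorescence. Sample at 0, 5, 15 and 45 minutes at 25 °C. Digest with 0.1 mg/ml proteinase K for 30 minutes on ice, stop with PMSF, and use Tricine gels and 0.2 µm membrane for the tiny fragment.

Include no liposomes, protease plus Triton, a client lacking its anchor, and an unrelated membrane protein. Confirm by carbonate extraction followed by flotation.

Faster insertion that scales with envelope protein across three independent reconstitutions is a convincing yes. A no is weaker, since a partner could be missing, so check that your client inserts into isolated pea chloroplasts.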